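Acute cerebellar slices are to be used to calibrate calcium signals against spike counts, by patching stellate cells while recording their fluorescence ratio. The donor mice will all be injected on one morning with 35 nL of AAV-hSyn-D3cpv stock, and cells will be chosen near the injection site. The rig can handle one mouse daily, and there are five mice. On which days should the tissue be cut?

Each slice inherits its cells' history in the animal. Fluorescence suffices by days 3–4, but degeneration may begin around day 6, or day 12 after mannitol pretreatment. Waiting the usual three weeks risks calibrating dying neurons.

Five daily preparations span four days, so the latest start is the deadline minus four. A cautious untreated deadline of day 5 gives day 1, before adequate expression. With mannitol, day 10 gives day 6. Therefore pretreat and cut on days 5–9. These limits are poorly established, so inspect pilot tissue for beaded axons first.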